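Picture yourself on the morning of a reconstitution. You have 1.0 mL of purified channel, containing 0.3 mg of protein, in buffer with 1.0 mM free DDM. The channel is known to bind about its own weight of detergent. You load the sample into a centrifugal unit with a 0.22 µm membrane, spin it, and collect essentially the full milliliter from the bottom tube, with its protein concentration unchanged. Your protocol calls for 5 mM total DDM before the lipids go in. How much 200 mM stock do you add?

Begin by asking what that spin did. When we reduce a sample's volume over an ultrafiltration membrane, we have to be careful about detergent. A DDM micelle weighs roughly 70 kDa, yet dilute DDM goes almost unhindered through a 50 kDa polyethersulfone device. It accumulates in a 50 kDa regenerated cellulose device, and in a 30 kDa polyethersulfone one. Starting concentration matters too. In that situation, you would need an empirical factor for your own conditions.

Now look at our unit. Its pores are 0.22 µm across, tens of times wider than a micelle. It removes dust and large aggregates. All the liquid went through, we kept that liquid, and nothing was concentrated. So we can take the buffer at face value and do the usual bookkeeping.

First, count the free detergent. One milliliter at 1.0 mM contains 1.0 µmol.

Second, count what travels on the protein, because our target is a total. The channel carries about 0.3 mg of DDM. Divide by 511 grams per mole and you have about 0.6 µmol, which brings us to 1.6 µmol altogether.

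Third, find the shortfall. We want 5 mM in 1.0 mL, or 5.0 µmol, so we are missing 3.4 µmol.

Fourth, turn that into a volume. Divide the shortfall by the stock concentration minus the target concentration, which allows for the liquid you are about to add. That is 3.4 divided by 195, or 0.0174 mL. You pipette 17.4 µL.

Finally, check by working backward. The addition supplies about 3.5 µmol, so the tube holds about 5.1 µmol in 1.017 mL. That is 5 mM, as intended. Mix gently and go on to the lipids.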